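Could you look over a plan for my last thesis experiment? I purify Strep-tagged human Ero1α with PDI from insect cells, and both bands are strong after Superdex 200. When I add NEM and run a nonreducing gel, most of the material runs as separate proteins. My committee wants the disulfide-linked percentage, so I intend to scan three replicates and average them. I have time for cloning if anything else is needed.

Do the cloning, because your replicates could agree perfectly and still be severalfold low. PDI's resolving cysteine seems to be hidden from NEM until the complex unfolds, at which point it can attack the neighboring intermolecular bond before NEM catches it. Raising the dose or waiting longer won't cure that. Here is what I would do.

First, turn those strong bands into a molar ratio using a reducing gel of your Superdex peak. That tells you how much Ero1α has a partner, regardless of bond survival.

Second, get your apparent linkage. Use 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer and 95°C for 5 minutes. Run the same amount reduced, and compute 1 − (nonreduced Ero1α monomer signal ÷ reduced Ero1α monomer signal). Be suspicious if this is far below the partnered fraction.

Third, and most important, purify the complex with PDI Cys400 changed to alanine and run it beside wild type. If that cysteine is responsible, expect much of the monomer to move into the linked band. Should Ero1α misfold, co-express a helper isomerase that stays out of your purification.

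Fourth, test the other active site in its own construct. Trust only an adduct that runs with the wild-type one, since the wrong mutation can capture something non-native.

Fifth, mutate the Ero1α cysteine you think makes the link. Stable protein that no longer pulls down PDI suggests binding depends on the disulfide.

Finally, give your committee the wild-type percentage as a lower bound, plus the ratio and mutant percentage. Explain that the mutant may stabilize a normally brief bond, and that burial is inferred without a structure.

While you wait for constructs, try acid quenching followed by denaturing alkylation, or SDS buffer containing 50 mM NEM with immediate heating. Neither is validated as quantitative here, so a low reading wouldn't prove noncovalent binding.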